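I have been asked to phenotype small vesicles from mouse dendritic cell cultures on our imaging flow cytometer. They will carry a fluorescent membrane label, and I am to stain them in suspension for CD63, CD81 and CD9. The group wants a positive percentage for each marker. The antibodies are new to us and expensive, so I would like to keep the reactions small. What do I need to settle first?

Each percentage will come from labelled spots whose antibody fluorescence clears my gate. A poorly stained vesicle will look just like one without the marker. Normally I would exclude poor staining by titrating to a plateau, but that fails for some melanoma vesicles. With 1 × 10^7 in 25 µL, at least one CD63 antibody finds only about a quarter of the positives it finds in 100 µL, and raising it from 10 to 20 µg/mL makes no significant difference. CD81 and CD9 escape the loss there.

I cannot assume either the loss or those exemptions for mouse vesicles and different clones, so all three antibodies need testing. I will split one preparation into triplicate 25 and 100 µL stains, each containing 1 × 10^7 labelled vesicles. Each antibody will keep one concentration across volumes, with CD63 at 10 µg/mL. Isotypes, washes and final dilution will match.

Antibodies that agree across volumes can go into small reactions at that input. Any that does better in 100 µL will stay there, along with everything sharing its tube.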